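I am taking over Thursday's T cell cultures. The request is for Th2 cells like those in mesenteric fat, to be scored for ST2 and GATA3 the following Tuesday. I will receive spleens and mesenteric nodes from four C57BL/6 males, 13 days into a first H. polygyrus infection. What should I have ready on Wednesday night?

Thirteen days of infection means that these cells will arrive already primed. That removes my usual Wednesday job of coating plates with anti-CD3. Primed cells give ST2+ Th2 cells with just IL-2 and IL-33, and conventional polarization makes them scarcer by both percentage and count, mainly through anti-CD3/CD28. Having IL-33 in the well does little to prevent that. Tuesday's GATA3 stain would look excellent while the ST2 gate sat nearly empty.

So I need a total CD4 isolation kit and complete RPMI 1640 with 10% FBS. On Thursday I'll add 100 U/mL human IL-2 and 25 ng/mL IL-33, then plate at 0.5 million cells/mL for five days. I expect a mixed population that partly resembles fat Th2 cells, with a slim majority of IL-4 expressers bearing ST2.

For a bigger harvest I could add TSLP with IL-25, both at 25 ng/mL, as neither boosts yield separately. Staining takes few cells, though, so I'll use the better-characterized basic recipe and leave the anti-CD3/CD28, IL-4 and anti-IFN-γ in storage.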